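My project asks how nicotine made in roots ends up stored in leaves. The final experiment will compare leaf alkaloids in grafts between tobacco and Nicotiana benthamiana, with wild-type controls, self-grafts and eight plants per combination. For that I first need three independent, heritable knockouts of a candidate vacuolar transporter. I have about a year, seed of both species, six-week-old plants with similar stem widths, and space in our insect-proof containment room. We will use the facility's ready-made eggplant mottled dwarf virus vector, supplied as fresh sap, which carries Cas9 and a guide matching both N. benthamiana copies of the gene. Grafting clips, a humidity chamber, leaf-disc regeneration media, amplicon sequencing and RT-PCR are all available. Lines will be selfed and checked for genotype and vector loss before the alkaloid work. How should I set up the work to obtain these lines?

The shortest route would be to infect plants and collect edited seed, but that depends on the editing machinery reaching the cells that form the flowers. Eggplant mottled dwarf virus is a rhabdovirus, which can carry Cas9 through leaves but is likely to be largely excluded from the meristem and germline. I could see excellent leaf editing and still harvest wild-type seed. Grafting onto infected stock would probably meet the same barrier, so the clips can wait for the alkaloid experiment.

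Regenerating shoots from infected leaves gets around this, because edited leaf cells then found the whole plant. N. benthamiana regenerates readily and should take the virus from sap. My six-week-old plants may be somewhat less susceptible than seedlings, but inoculating several on their younger expanded leaves should suffice. I do not need to edit tobacco, since the guide is designed for the N. benthamiana copies.

Regenerants may remain infected, and I am unsure how much that will reduce their vigor or seed set. However, the poor access to the germline should favor virus-free progeny, so antiviral treatment seems unnecessary. Chimeras and in-frame alleles are also possible, but my planned genotyping after selfing will catch them. Allowing about a month for infection, three for regeneration and another five or six for two seed generations fits the year, though without room for a failed attempt at direct seed transmission.

I will inoculate while the sap is fresh, confirm editing of both copies in symptomatic systemic leaves, and regenerate discs from those leaves without selection. I will root about thirty shoots, tracking their source plants and discs so that siblings are not counted as independent, and self the best-edited ones. From their progeny I will keep three separately derived lines with frameshifts in all four alleles and no vector detectable by RT-PCR, then bulk their seed for grafting.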